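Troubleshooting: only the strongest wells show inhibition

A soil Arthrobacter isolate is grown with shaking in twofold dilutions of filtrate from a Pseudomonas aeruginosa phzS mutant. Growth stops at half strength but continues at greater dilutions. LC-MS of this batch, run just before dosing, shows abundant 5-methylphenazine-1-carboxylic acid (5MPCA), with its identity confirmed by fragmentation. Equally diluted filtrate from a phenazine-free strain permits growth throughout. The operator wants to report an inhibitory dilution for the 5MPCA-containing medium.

Report half strength as the endpoint. Trouble arises when a phzS mutant is merely assumed to supply 5MPCA, since its supernatant can contain almost none. The remedy then is E. coli expressing phzA-G, phzM and late-frameshifted phzS, grown under selection at 30 °C, with 5 mM dithiothreitol added to its filtrate. Production differs among laboratories and needs checking, but your LC-MS has already settled that for this batch. Keep your source, replicate as usual, and attribute the inhibition to the filtrate as a mixture. Needing concentrated filtrate is not itself a fault.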